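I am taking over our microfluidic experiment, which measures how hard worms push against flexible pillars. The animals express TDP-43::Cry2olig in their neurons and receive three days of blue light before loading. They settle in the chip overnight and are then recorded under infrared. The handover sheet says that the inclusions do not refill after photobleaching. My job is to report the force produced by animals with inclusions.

Will any inclusions survive the night? They can be immobile after six dark hours yet dissolve near twelve, eventually leaving mainly nuclear signal. Brief bleaching measurements miss losses that slow.

Findings vary among labs, so I will measure our lifetime, imaging separate chips after 0, 1, 6, 12, 16 and 24 dark hours. Recording must happen while the inclusion count above unlit controls remains near its starting value. Meanwhile, I will load at lights-off, finish within six hours and confirm inclusions in siblings. Overnight recordings count as recovery measurements.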